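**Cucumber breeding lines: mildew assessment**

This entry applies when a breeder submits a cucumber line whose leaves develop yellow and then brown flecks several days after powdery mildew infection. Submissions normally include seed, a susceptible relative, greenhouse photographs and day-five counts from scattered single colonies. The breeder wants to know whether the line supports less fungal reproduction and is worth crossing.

1. **Retest with a heavy inoculum.** Treat both lines together at about 100 conidia/mm², checked with agar-coated coverslips. Scattered spores may provoke flecking so slowly that a resistant line passes as susceptible.
2. **Harvest about three days after flecks appear.** Plan provisionally for day seven. The fungus requires living tissue, so earlier counts can miss its decline. These settings come from limited Arabidopsis work and need a cucumber pilot.
3. **Sample ten or more plants per line.** Stain one leaf sample from each with trypan blue, because the plant is the replicate.
4. **Count mature conidiophores in five random fields per sample.** Accept brown or bare fields, as avoiding them inflates the estimate.
5. **Divide the count by the total area examined.** Merged colonies cannot be scored individually.
6. **Maintain two comparison groups.** Uninoculated plants reveal spontaneous flecking. Plants given about 1 conidium/mm² reveal differences in early colony growth.
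7. **Repeat independently before advising the breeder.** Reduced late sporulation supports resistance, although it does not establish that the flecks cause it.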